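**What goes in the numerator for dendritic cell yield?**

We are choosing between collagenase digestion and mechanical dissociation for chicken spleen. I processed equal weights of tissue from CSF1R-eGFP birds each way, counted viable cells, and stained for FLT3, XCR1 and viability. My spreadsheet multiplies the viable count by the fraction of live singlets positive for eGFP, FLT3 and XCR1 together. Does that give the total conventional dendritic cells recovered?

**Best answer:** It will run low, because your numerator requires eGFP. Some splenic cDCs, perhaps 20%, barely express the transgene or lack its signal altogether, although their surface CSF1R is no lower. Return to the full live singlet population, display FLT3 versus XCR1, and use every event in the FLT3-high XCR1-positive cluster as the numerator. Keep your denominator and viable count as they are. Afterwards, report the green share in a separate column. That also checks the 20% figure, which is only a tentative guide, in your own preparations.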